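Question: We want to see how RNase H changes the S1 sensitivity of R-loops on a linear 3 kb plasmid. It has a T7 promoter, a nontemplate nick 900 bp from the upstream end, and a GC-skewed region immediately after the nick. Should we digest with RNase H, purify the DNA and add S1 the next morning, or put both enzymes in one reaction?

Best answer: Those schedules are equivalent only if the molecule reaches its final state as soon as the RNA goes. When a displaced component has room to adopt another shape, recovery can lag, and a late probe may miss everything that happened in between.

Your nick gives the displaced DNA strand that freedom. If it finds its way back overnight, you would underestimate cleavage and conclude that RNase H simply closes the loop.

In fact, such a strand often folds on itself, probably as hairpins, so removing RNA uncovers single-stranded template and increases S1 cutting. Use the combined reaction, which is the only schedule known to reveal this. Choose an S1 dose that leaves nicked, untranscribed DNA almost untouched, and look for a sharp 900 bp fragment ending at the nick, with a downstream smear around 1,900–2,000 bp. Gap lifetimes are unmeasured, so if you also try sequential digestion, use several delays and run the simultaneous reaction beside them.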